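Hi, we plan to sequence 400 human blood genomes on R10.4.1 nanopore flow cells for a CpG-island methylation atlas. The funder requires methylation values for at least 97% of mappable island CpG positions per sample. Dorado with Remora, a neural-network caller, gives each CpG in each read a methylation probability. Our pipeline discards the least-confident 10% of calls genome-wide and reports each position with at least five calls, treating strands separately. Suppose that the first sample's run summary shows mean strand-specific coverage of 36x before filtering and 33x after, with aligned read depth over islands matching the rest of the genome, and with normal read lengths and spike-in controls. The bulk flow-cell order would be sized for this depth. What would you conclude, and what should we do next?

At first sight, 33x per strand is generous against a minimum of five calls. With random sampling at that mean, almost no position would fail. Poor recovery of GC-rich DNA could undermine this, but aligned island depth matches the rest of the genome. Splitting strands is already accounted for, and normal read lengths and spike-ins argue against a bad library or a general calling failure.

The remaining step is the filter. Aligned depth counts reads, whereas the funder's requirement depends on retained calls at each island position. The fall from 36x to 33x says almost nothing about those, because discarding a tenth of calls produces roughly that fall wherever the losses land. Islands hold well under a tenth of human CpGs, so they could lose heavily without disturbing the summary.

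There is a reason for losses to cluster. Nanopore current reflects several bases at once, and in islands neighboring CpGs contribute overlapping signals, which may lower the caller's confidence. Because sequence context is the same in every read of a given strand, a difficult position can fall below a genome-wide cutoff again and again. Normal spike-in results do not establish retention across these human contexts.

Against this, a position at 36x must lose nearly nine calls in ten to fail, and many uniformly unmethylated islands may be called confidently. Most positions should therefore pass. However, the target is missed if just over 3% fail, and a difficult minority of that size is plausible. Extra depth would rescue such positions inefficiently. This is a real risk, though the summary cannot show whether it has occurred.

The run demonstrates adequate sequencing depth, but not yet compliance. Before the bulk order, the existing sample should be taken through the full pipeline to count the fraction of all mappable island CpG positions retaining at least five calls per strand, including positions absent from the output. If it comfortably exceeds 97%, order as planned. Otherwise, revisit the filter on these same reads before sizing the purchase.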